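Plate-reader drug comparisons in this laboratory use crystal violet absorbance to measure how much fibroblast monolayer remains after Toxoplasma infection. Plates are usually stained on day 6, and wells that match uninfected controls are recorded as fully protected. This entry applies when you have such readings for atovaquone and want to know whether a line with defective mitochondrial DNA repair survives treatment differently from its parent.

Reading full protection as parasite death can misclassify a tolerant mutant, because slow survivors may destroy almost no monolayer by day 6.

1. Allow 4–5 hours for invasion, then replace the medium with drug and leave it there. Early washout would measure recovery.
2. Examine spare wells at high magnification on days 5 and 7. Healthy vacuole clusters identify survivors that absorbance cannot detect.
3. Stain one treated plate on day 5 to reveal fast growth, but hold the main plates until about day 12 and fix all strains together. This wait matters most, because it lets slow survivors form plaques.
4. Fix separate vehicle plates at days 5–7, before plaques merge, and record both dates.
5. Include wells with countable inocula and inspect them under a stereomicroscope, since small plaques barely change absorbance. Calculate each strain's percent survival as 100 × treated plaques / vehicle plaques.
6. Adjust the endpoint by watching when clusters in spare wells become plaques, because day 12 has support from just one lineage.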